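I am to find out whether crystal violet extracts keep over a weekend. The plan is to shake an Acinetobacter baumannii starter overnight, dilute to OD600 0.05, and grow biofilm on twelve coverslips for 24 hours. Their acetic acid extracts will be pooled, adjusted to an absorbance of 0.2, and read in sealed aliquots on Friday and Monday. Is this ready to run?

I pause at the preparatory culture, because cells can retain a state after leaving the conditions that caused it. Mammalian cells raised in high glucose can show almost no peroxide-induced bonding of the protein p53, even when treated in plain buffer. Likewise, shaken A. baumannii starters give much less biofilm on glass than static ones at equal OD.

That may well happen here. To mislead me, though, it must reach the quantity I am comparing, as it does when a thin biofilm leaves little removal to measure. I am comparing one dye solution with itself, from a fixed starting absorbance. A lighter biofilm just means adding less diluent.

I would leave the starter still if I needed heavy biofilm. For this job I will shake it as written, read against 33% acetic acid blanks, and divide Monday's values by Friday's.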